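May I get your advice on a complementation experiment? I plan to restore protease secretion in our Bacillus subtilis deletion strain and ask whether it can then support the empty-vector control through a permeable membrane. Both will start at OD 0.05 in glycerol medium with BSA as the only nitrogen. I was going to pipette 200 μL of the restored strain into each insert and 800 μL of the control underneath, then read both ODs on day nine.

Put the restored strain underneath and the control on top. Your version starts with 80% non-producers, enough to stall both strains and make successful complementation look like failure. Switching gives 20%. Even a smaller share can lower Bacillus yield on BSA at a set endpoint, and whether stalls mean loss or just delay is still open.

Other labs' results are mixed, with cocultures of different organisms sometimes catching up or finishing higher. Try several ratios at two BSA levels, reading each until it plateaus, and base your rescue claim on the switched layout.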